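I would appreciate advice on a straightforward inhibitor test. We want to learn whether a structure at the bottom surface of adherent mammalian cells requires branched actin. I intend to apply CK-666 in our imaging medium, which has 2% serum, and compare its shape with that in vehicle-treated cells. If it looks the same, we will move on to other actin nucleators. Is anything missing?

The 2% serum catches my eye. It sounds low, yet it lies within the 2–10% range where branched networks can stay abundant despite CK-666. You could abandon Arp2/3 while it was still supporting your structure.

Use 0.1% fetal bovine serum throughout, first in DMEM for about 18 hours after attachment, then in L-15 during a 4-hour exposure to 200 µM CK-666. Deprive the vehicle cells of serum in the same way. In both groups, determine how often your structure touches branched actin, for instance by platinum replica electron microscopy, without counting unbranched filaments.

You may ask whether success is guaranteed. Strong, though not total, inhibition is dependable at substrate-side clathrin lattices in U2OS, HeLa and PtK2 cells. How well that carries over to other cells or structures isn't established, which is why the actin count belongs in the experiment.

If the shape is unchanged and branches remain frequent, keep Arp2/3 on your list. If the shape survives the loss of most branches, go on to the other nucleators.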